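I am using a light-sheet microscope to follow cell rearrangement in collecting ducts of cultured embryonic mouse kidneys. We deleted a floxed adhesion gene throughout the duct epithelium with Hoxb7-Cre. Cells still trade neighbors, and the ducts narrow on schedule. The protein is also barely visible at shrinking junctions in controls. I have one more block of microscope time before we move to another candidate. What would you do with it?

Delete the gene in scattered cells, and score each exchange according to exactly which cells lost it. Duct-wide deletion can weaken competing junctions together and leave the outcome unchanged, while deletion in one neighbor can tip the contest.

Use the same floxed allele with an inducible Cre and a low tamoxifen dose. Confirm protein loss by staining, because reporter activation does not guarantee deletion.

Map genotypes in the pair giving up contact, the pair making contact and the cells around them. Faint staining at the shrinking junction does not exclude action at the group's perimeter. Keep each position as its own category, split by whether one or both cells are mutant.

Allow the time that normal exchanges need, then record completion, a persistent old junction, a stalled four-way vertex or abnormal sorting. Set each category's defective fraction beside those of unrecombined groups in the same kidney and your duct-wide mutants.

This reasoning rests on two partner proteins in fly retina and may not transfer. If well-sampled categories all behave normally, move on with more confidence. If one fails, check whether the protein normally sits at that position.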